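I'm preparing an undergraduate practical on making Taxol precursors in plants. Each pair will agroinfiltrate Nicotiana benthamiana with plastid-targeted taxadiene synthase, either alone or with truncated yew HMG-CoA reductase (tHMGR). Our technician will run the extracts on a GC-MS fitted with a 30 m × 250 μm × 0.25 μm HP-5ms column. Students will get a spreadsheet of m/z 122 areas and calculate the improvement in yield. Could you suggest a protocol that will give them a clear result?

Add a tHMGR-only treatment, and give the students spectra as well as areas. tHMGR makes these leaves accumulate a compound of their own that nearly coelutes with taxadiene and shares m/z 122, along with 272, 257 and 107. Your spreadsheet could show a convincing improvement even though tHMGR gives no detectable rise in taxadiene from this synthase. Pooling the class data or adding an empty vector would leave that mistake intact, because the extra signal follows the booster.

1. Have each pair infiltrate synthase alone, tHMGR alone and the two together, using the same procedure.
2. Add a fourth treatment of synthase with 1-deoxy-D-xylulose-5-phosphate synthase (DXS) and geranylgeranyl diphosphate synthase (GGPPS). This gives a real, severalfold gain.
3. Collect and weigh the leaves five days later, and extract them in hexane with a fixed amount of nonadecane.
4. Ask the technician for 1 μl splitless injections with helium at 1.0 ml/min. The oven should stay at 80 °C for 2 minutes, climb at 10 °C/min to 200 °C, and stay there for 10 minutes. Acquire full scans from m/z 30 to 300.
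5. Have students overlay the traces. Taxadiene comes near 18.8 minutes and the leaf compound about 0.1 minute sooner, so they may see a shoulder or just one peak.
6. Have them plot m/z 218, 203, 175 and 147, which mark the leaf compound. They may integrate the combined sample directly only if the tHMGR-only extract lacks it and the combined peak has taxadiene's spectrum all the way across.
7. Where there is overlap, the peaks must be separated before integration. Before term, have the technician try other oven programs or another column on a mix of synthase-only and tHMGR-only extracts.

In the marking scheme, give full credit for "undetermined" when the tHMGR peaks remain merged, and have students calculate their yield improvement from the DXS and GGPPS leaves, normalised to nonadecane and leaf mass.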